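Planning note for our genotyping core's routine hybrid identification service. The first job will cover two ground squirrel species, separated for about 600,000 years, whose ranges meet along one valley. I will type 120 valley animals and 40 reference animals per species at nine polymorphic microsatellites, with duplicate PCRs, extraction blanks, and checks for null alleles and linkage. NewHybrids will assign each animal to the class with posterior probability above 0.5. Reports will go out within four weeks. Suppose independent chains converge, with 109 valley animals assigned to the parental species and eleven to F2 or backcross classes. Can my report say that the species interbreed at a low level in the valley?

We have eleven apparent hybrids among 120 animals, about 9%, so we need to ask whether a valley with no hybrids could give the same output.

Duplicate PCRs and blanks make sporadic genotyping error and contamination unlikely explanations, while the null allele and linkage checks address the main marker artifacts. Convergence tells us that the chains agree on the posterior. It does not tell us that these loci can distinguish the classes.

After 600,000 years, the species may still share many microsatellite alleles through ancestral variation and recurrent mutation to the same lengths. We know that our loci are polymorphic, but nothing says they are diagnostic. A first backcross carries an allele from the other species at only four or five of nine loci on average, so with overlapping allele frequencies, a pure animal with a few unusual alleles can look much like one. A threshold of 0.5 then accepts calls that are barely more likely right than wrong, even under the model. Any frequency differences between valley and reference populations add to the problem.

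Now we look at which classes appeared. There are no F1s, which is possible if crossing is rare and hybrids are fertile. But misclassified pure animals would also fall mainly into the backcross and F2 classes. Both readings fit, and we have no false positive rate with which to separate them.

We can estimate that rate within the four weeks without further bench work. We simulate many sets of 120 pure animals from the reference allele frequencies, plus sets containing known hybrids, and analyze them with identical settings. We then choose a threshold that makes false calls rare and see whether the valley count clearly exceeds the number expected without hybrids, remembering that simulations are somewhat optimistic.

As it stands, there is a real risk that all eleven are misclassified purebreds, so we should run that calibration before reporting interbreeding. Unless a clear excess survives, the report should call them unresolved with this panel.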